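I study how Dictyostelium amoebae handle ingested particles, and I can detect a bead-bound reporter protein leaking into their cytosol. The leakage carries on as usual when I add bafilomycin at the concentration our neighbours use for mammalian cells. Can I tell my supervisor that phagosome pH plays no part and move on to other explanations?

Not yet. At most, strong acidification is unnecessary, because bafilomycin can leave enough acidity for leakage. Reports are mixed and may not extend to amoebae, so check yours. Follow internalised pH-sensitive beads throughout the assay, looking for any change from the treated cells' starting signal, and calibrate with ionophores in known buffers. Then retest leakage with ammonium chloride continuously present at the lowest dose that flattens that signal, confirming that the reporter still works. Unchanged leakage at verified neutrality supports your claim. A block leaves mild acidity possible, although the base also alters trafficking.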